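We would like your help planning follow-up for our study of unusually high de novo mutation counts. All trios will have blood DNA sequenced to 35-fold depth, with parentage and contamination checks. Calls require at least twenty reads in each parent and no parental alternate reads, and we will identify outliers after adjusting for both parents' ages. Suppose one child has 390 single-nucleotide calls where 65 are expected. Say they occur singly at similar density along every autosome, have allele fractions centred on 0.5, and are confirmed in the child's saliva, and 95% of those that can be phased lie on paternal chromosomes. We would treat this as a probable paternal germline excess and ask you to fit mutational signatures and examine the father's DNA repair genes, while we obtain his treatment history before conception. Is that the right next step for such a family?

An excess of 325 calls is far beyond sampling variation around 65, so the concern is whether they are really new germline mutations. Sequencing errors would rarely centre on an allele fraction of 0.5 and recur in a second sample. Inherited variants missed in the father would look more convincing, but the chance of seeing no alternate allele in twenty reads from a heterozygote is about one in a million. A deletion or loss of heterozygosity in his blood could conceal inherited alleles, although the resulting calls would crowd into particular regions. These are spread across every autosome, and parentage and contamination have been checked.

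Could the mutations have arisen in the child? Saliva contains many leukocytes, so it cannot by itself exclude a dominant blood clone, whose variants could also approach 0.5. However, such a clone, like mutation in the early embryo, should affect both parental chromosome sets about equally. A 95% paternal share is very hard to explain that way.

Only a minority of calls will be phased with short reads, but phasing depends mainly on having an informative variant nearby, which should not favour either parent. The proportion also fits the size of the excess. Ordinarily about 50 of 65 mutations would be paternal, and adding 325 paternal mutations gives 375 of 390, or 96%. Rejecting sites with parental alternate reads will remove some mutations for which the father is mosaic, but that can only lower the count.

A paternal germline excess is therefore strongly supported, while its cause remains open. A repair defect and mutagenic treatment before conception are both plausible, and 390 mutations should reveal a dominant signature, though probably not resolve minor ones. The father's genes and history address those two explanations directly, even if neither is guaranteed to supply an answer.

The proposed follow-up is the right next step. The signature fitting, repair gene analysis and treatment history should proceed as planned, without a further round of validation.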